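Dear colleague,

To estimate how people correct their movements, researchers relate each error to the adjustment that follows. But early trials mostly reflect learning the task, and their large errors drag down a whole-session estimate. The settled trials need fitting separately.

Something similar happens when people search for rewards after a demonstration. Hiding it makes a minority copy every choice, failures included, for unknown reasons. The group average suggests mild general forgetting, although those people remember every location. Both summaries blend unlike behaviours and describe neither.

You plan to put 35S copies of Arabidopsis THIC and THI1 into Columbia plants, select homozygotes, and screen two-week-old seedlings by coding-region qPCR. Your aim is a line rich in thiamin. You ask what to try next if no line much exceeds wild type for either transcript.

Before transforming again, consider what your assay blends. Native and transgenic messages are your two sets of trials, or two kinds of searcher. If one declines as the other appears, you will underestimate expression and may throw away the plants you wanted. You cannot separate them afterwards, as one can with recorded trials, so you need another assay.

Such double lines can hold over ten times the usual free thiamin with ordinary totals for both genes. The plant seems to turn down its own copies. A riboswitch explains this for THIC, but THI1 has none, and its decline is unexplained.

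Keep the seed. Amplify a transcribed stretch unique to each construct, checking that wild type gives nothing, and measure free thiamin and its two phosphates separately from the same plates. Suspect silencing when the transgene signal is missing and the metabolites also look wild type.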